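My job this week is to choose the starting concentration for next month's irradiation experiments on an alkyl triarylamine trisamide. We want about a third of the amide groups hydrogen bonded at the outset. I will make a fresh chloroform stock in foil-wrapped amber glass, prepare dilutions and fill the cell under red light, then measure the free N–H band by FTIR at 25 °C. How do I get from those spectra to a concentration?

Every one of these spectra will come from a fresh solution shielded from the light it absorbs. That matters with this compound. Near-ultraviolet exposure in chloroform oxidises it and depletes the free N–H band, after which the calculated bonding is just an upper limit. But I am measuring before any of that, and the starting state is all I have been asked about. The ordinary calculation gives an ordinary estimate.

First I will record a chloroform blank in the same cell at 25 °C. Then I will run the dilution series, letting each sample reach temperature and keeping the cell sealed so that evaporation doesn't change the concentration. After subtracting solvent, I will integrate the free N–H band near 3433 cm⁻¹, using the same limits and baseline throughout. That area is A.

For the reference, I need to dilute until the area divided by concentration and path length stops rising. That plateau represents fully dissociated molecules. A longer cell will help if the weakest solutions are noisy. Multiplying the plateau value by each sample's concentration and path length gives its A₀, and the bonded fraction is α = 1 − A/A₀.

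As concentration rises, the free N–H and free carbonyl bands should lose relative intensity while the stack bands near 3290 and 1655 cm⁻¹ gain it. I can confirm that in the same spectra, as I would for any amide. There is no call for radical counting or scattering to answer this question, nor for writing "at most" beside the values. What the lamp does next month has no bearing on this week's numbers.

I will plot α against concentration, interpolate to 0.33, and check that point with a freshly made solution. That will be our starting concentration.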